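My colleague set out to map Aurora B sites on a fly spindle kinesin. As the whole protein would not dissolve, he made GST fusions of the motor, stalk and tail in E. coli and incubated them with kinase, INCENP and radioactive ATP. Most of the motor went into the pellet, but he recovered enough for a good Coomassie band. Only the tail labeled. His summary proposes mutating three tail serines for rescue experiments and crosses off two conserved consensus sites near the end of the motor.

The tail deserves follow-up, but the motor sites should be marked unresolved. A poorly soluble fragment can give no signal even though a shorter piece within it labels well. Misfolding is the suspected reason, and a good Coomassie band does not exclude it. Evidence on how common this is remains thin, but a few more constructs would test it here.

The essential revision is to cut into the motor. He should mark the predicted sites on an alignment and a structural model, then make a fragment of roughly 200 residues around the conserved pair and a nested one of about 120. The ends should fall in loops where possible, with flanking residues around both sites. Any other cluster in or beside the motor needs its own pair.

He should note each construct's solubility and repeat the assay with INCENP, adding kinase-dead, GST-only and no-substrate controls. For each band, he should subtract background and divide by moles of substrate. Reproducible, kinase-dependent labeling of either fragment advances the region. If both are blank, he should shorten them or shift their ends, and shelve the region only once short, soluble versions fail. Even that is provisional, since they might lack a distant docking site. Labeling the original motor with another kinase would not validate its negative result.

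If a motor piece labels, its conserved sites belong in the first round of mutagenesis, however much brighter the tail is. An easily labeled tail may contribute little to function.

Each site then needs confirmation by alanine substitution or mass spectrometry, and evidence from native kinesin, because truncation can expose buried residues. Finally, he should compare wild-type, alanine and glutamate transgenes in null flies. If both mutants fail to rescue, he must consider structural damage as well as a requirement for phosphorylation cycling.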